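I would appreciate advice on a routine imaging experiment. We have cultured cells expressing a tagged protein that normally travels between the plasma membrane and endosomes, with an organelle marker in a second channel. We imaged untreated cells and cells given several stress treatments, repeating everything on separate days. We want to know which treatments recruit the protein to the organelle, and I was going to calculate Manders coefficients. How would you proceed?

A trafficked protein can accumulate beside an organelle without sharing its pixels, so Manders coefficients can miss recruitment. Normalizing to a surrounding ring can even reverse the apparent change.

Draw intensity profiles across organelles for each treatment. If the peaks coincide throughout, keep Manders. If any treatment gives offset peaks, measure proximity in all conditions. Threshold both channels and count organelle pixels (m), protein pixels (p) and their union (u) in sliding windows, sized beforehand on pilot controls. Average min(m/p, p/m) × (m + p)/(2u) across windows containing both. An increase indicates nearness without establishing contact.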